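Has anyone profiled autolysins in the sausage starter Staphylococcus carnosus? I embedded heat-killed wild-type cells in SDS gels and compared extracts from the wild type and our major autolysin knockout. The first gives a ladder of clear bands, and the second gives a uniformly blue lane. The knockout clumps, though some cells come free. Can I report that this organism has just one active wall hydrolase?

That report would mistake one detectable enzyme for the whole set. Staphylococcal walls are heavily cross-linked, so a minor hydrolase could cut them without releasing enough material to show.

The most useful change is to embed a less cross-linked mutant of your own starter. Swapping in a different strain can lower sensitivity. Confirm that the mutant's muropeptide profile shifts towards monomers, grow it to roughly OD600 0.3, then wash and autoclave it.

Strip one portion with trichloroacetic acid and rewash. Removing teichoic acids can improve digestion of staphylococcal walls, even weakened ones, but some hydrolases need wall polymers, so always retain an unstripped portion. Those effects are known from suspensions and may differ in gels.

Cast the portions separately at 0.2% weight/volume, load supernatants as well as extracts, and allow 72 hours for renaturation. Add matching wild-type gels, because weakening is supported by just one enterococcal example.

Verify new bands by mass spectrometry, knockout, complementation and digestion with purified protein. If the lane stays blue, write that you detected no further activity under these conditions.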